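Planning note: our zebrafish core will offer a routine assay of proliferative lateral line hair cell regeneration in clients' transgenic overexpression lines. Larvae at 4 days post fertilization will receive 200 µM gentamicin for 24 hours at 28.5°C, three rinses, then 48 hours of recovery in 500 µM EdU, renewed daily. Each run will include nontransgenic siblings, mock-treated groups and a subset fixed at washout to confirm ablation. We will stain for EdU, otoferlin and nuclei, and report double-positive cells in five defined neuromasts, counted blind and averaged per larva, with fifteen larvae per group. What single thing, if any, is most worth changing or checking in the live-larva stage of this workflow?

A regenerated hair cell scores as double-positive only if its precursor was in S phase while EdU was available. The assay therefore needs effective ablation, healthy larvae and a label that covers the relevant divisions.

Gentamicin at 200 µM for a day should kill nearly all mature lateral line hair cells, and the washout subset will reveal failures. Three rinses, even at only tenfold dilution each, leave about 0.2 µM, too little to matter. EdU at 500 µM is an ordinary immersion concentration, and daily renewal makes depletion unlikely. Any mild burden from the label or dwindling yolk by day seven is shared with the sibling controls.

The timing is more consequential. At this dose, many hair cells die within the first few hours, although gentamicin also causes delayed death. Supporting cells respond within hours of that loss, and much of the proliferative burst after acute injury falls roughly 12 to 24 hours later. Aminoglycosides enter mainly through hair cell transduction channels, so supporting cells need not wait for washout to divide. EdU added at hour 24 could thus arrive some twenty hours after the injury signal, several times the likely length of an S phase. Precursors that have finished their last round of replication by then will produce unlabelled hair cells, which can escape the drug while immature.

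The fraction missed is uncertain, but the gap overlaps the main response and could rival the effect of a transgene. It also need not cancel between groups. A line that accelerates proliferation would complete more divisions before labelling and could appear to regenerate less. Neither blind counting nor confirmation of ablation would expose this. Earlier labelling would include some additional normal turnover, which the mock-treated groups already gauge.

The change most worth making is to start EdU with the gentamicin, at the same time in mock groups, and maintain it through recovery. Otherwise, the assay runs a substantial risk of undercounting proliferative regeneration and mistaking a shift in timing for a change in capacity.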